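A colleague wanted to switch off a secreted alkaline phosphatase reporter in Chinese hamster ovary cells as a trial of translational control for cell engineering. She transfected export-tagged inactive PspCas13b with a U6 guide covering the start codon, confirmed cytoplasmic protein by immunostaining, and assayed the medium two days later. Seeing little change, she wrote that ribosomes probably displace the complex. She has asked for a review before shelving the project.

Her conclusion is premature. U6 guides stay mostly nuclear, so the cytoplasmic Cas13b may largely lack a guide. She should keep the protein and produce capped, exported guides from a U1 cassette.

This needs the roughly 400 bp human U1 promoter, adenosine at +1, her spacer and direct repeat, about ten native downstream nucleotides, and the 3′ box. The entire snRNA body must go, including stem-loop 4 and the Sm site. Because the evidence comes from human cells, she should compare both promoters in her line, each with a non-targeting control.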